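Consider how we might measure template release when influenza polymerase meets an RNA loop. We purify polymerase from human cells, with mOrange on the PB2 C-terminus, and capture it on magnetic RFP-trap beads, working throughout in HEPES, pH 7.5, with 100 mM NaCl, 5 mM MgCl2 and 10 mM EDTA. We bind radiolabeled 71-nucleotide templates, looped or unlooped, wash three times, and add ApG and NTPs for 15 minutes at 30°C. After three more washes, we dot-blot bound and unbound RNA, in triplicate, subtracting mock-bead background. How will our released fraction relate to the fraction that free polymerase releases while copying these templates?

Let's start with what the dot blot sees, which is where the template's radiolabel ends up. It cannot tell us whether that RNA was copied. Passive dissociation, nuclease fragments and polymerase leaking off the beads all put counts in the unbound fraction. Mock beads correct for RNA sticking to the support, but not for RNA falling off polymerase.

So can our enzyme copy anything? We might worry that the tag or tether inactivates it, leaving templates bound. That would need to disable a substantial share of the enzyme, and PB2 generally tolerates C-terminal fusions, with the fluorescent protein also spacing it from the bead. That is unlikely to be our main problem.

Now let's add up the buffer. We have 5 mM magnesium and 10 mM EDTA throughout. EDTA binds magnesium one to one, with a dissociation constant of roughly a micromolar at pH 7.5. With 5 mM chelator to spare, free magnesium is also around a micromolar, about a thousandfold below what synthesis needs. The NTPs bind magnesium too weakly to compete effectively. Promoter binding needs no catalysis, so we can still load the beads and get a convincing bound signal, but ApG will not be extended.

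Our released fraction will therefore not represent release by free polymerase during copying. We should expect most label to stay bound, with a small, probably similar leak from both templates, and the same result without NTPs. Any loop difference would reflect binding or RNA stability. We should omit EDTA from the reaction and preceding washes, keep 5 mM MgCl2, and save EDTA for stopping. Then we confirm extension products on a denaturing gel, subtract release without NTPs, and compare bead-bound with soluble enzyme activity before treating one as a proxy for the other.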